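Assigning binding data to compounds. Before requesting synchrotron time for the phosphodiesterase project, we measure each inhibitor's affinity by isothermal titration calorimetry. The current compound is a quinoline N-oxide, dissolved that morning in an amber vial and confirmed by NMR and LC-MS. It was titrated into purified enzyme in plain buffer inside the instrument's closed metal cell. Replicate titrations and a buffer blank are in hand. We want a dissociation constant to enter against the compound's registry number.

Record the affinity under the N-oxide. The identity of such compounds comes into question in irradiated crystals, where the oxygen can relocate from nitrogen to carbon, and ultraviolet light can drive similar chemistry. This sample was fresh, shielded from light and never exposed to X-rays, so the stock analysis is a sound guide to what was titrated.

1. Confirm both concentrations, because errors in them carry into the fitted stoichiometry, enthalpy and affinity.
2. Check that the syringe and cell buffers matched, including any DMSO, since a mismatch produces heat unrelated to binding.
3. Integrate the injections and subtract the blank to remove the heat of dilution.
4. Fit a single-site model and inspect the residuals, as systematic deviations suggest that the model is unsuitable.
5. Calculate Kd = 1/Ka for each replicate and report the spread, because a single fit tends to understate uncertainty.
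6. Enter the value, temperature and buffer against the existing registry number so that others can compare measurements. No additional isomer assignment is needed.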